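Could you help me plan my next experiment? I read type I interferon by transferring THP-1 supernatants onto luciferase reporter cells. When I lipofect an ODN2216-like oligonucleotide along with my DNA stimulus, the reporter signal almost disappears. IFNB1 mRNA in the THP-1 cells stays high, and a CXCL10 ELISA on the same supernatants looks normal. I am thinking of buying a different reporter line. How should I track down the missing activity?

CXCL10 can keep being made while monocytes shut down most translation, including that of interferon. Your ELISA therefore does not show that the producing cells are healthy, and a new reporter line cannot detect protein they never made.

Prepare untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control whose terminal guanines are replaced by thymines. Measure viability in each.

Put your effort into polysome profiling. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysates on 10–50% sucrose, and record absorbance at 254 nm. Polysome loss indicates global shutdown.

Collect about four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. If IFNB1 shifts lighter while CXCL10 shifts heavier, CXCL10 is escaping selectively.

Should translation prove normal, turn to secretion, protein stability and interference with your reporter. Try several oligonucleotide batches as well, because some also lower interferon mRNA and CXCL10.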